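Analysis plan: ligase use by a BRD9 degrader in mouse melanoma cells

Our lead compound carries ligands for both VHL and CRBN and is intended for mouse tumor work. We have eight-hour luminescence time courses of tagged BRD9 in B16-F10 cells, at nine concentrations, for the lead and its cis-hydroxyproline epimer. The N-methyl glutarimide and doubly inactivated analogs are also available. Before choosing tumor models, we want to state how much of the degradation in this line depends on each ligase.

Primary comparison. We will test the unchanged lead in matched wild-type, VHL-knockout and CRBN-knockout cells. The existing curves cannot supply the estimate, because the epimer may accumulate to a higher level, allowing extra CRBN activity to conceal the loss of VHL binding. Until the new data arrive, VHL's contribution will be listed as unresolved. If editing fails, we will pretreat with 20 µM VH298 or pomalidomide and verify each blockade with a single-ligase degrader active in mouse cells.

Estimation. At every concentration, the fraction of BRD9 remaining will be fitted to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fractional loss and λ is the rate constant. We will plot λ against concentration and take its plateau, λmax, omitting high doses where degradation weakens. If the two knockout plateaus sum to the wild-type plateau, we will report apparent additivity and use their proportions as approximate shares. The rate in CRBN knockouts represents VHL's share. We will report no detectable VHL benefit only if its removal leaves both rate and potency unchanged.

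Assessment of the epimer. Lead and epimer will be compared in VHL knockouts, where greater epimer potency would reveal an advantage unrelated to VHL. We will also measure CRBN tracer displacement by NanoBRET and calculate R = IC50(live)/IC50(lysed) for each compound. Matching lysed values with a smaller epimer R will be read as suggesting greater intracellular availability. Readings will span the degradation window, since a gap can grow with time.

Acceptance criteria. The epimer must be inactive in CRBN knockouts, the N-methyl analog in VHL knockouts, and the doubly inactivated analog in all lines. Viability will not replace protein measurements, because BRD9 inhibition alone may affect growth.

Limitations. Evidence for the exposure effect is sparse and indirect, so we assume neither its size nor its direction here. We will use independent clones, since clonal variation can exaggerate knockout shifts.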